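A step meant to recover one thing can quietly dislodge another, which then seems to have been lacking all along. I have been reading two likely examples.

Harvesting cells from heart tissue with protease probably strips the fibronectin from the dish. In serum-free medium, newly emerging cells then struggle to attach, and falling yields get blamed on spent tissue.

In influenza antibody mapping, fragments are bound to vaccine protein and purified before imaging. Weak binders possibly let go on the way, so a site boosted by vaccination goes unrecorded.

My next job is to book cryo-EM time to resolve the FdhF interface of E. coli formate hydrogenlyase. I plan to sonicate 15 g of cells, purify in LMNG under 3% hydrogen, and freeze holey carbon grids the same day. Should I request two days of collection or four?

Any estimate assumes that a detachable piece reaches the instrument. Like the coating or the weak antibody, FdhF can be lost upstream, and I would read an empty site as low natural occupancy. Doubling the images won't rescue an almost empty sample.

The reading doesn't identify the fix, which is peculiar to this complex. Purifying under hydrogen keeps it active but removes nearly all FdhF, perhaps through reduction of HycF. Air keeps a fraction bound, at the expense of the nickel-iron site. I'll therefore run a first batch in air from lysis to freezing, verify the co-eluting 80 kDa band by mass spectrometry, and estimate occupancy from a screening grid. Then I'll book time by dividing the number of FdhF-bearing particles I need by that occupancy to get the total to collect.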